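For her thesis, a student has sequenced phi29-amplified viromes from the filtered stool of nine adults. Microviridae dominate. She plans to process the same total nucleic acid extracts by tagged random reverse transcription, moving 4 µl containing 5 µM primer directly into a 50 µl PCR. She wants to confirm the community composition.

1. Will skipping second-strand synthesis exclude Microviridae?

No. Reverse transcriptase copies DNA, and up to 5 × 4 / 50 = 0.4 µM of tagged primer reaches the PCR, plausibly providing the second tag.

2. What share should she predict?

She should predict a similar or slightly greater share. Support is limited and other laboratories' findings vary, so she should verify this donor by donor.

3. Would agreement rule out an amplification artifact?

No. Both workflows may prefer single-stranded DNA. She needs independent evidence, such as quantitative PCR of single- and double-stranded phages in unamplified extract.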